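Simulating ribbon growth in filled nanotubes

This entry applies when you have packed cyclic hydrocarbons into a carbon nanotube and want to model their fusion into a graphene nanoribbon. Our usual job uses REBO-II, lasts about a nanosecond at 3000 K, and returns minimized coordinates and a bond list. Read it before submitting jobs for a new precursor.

1. Change the C–H attraction exponent β from 1.4344 to 1.54 Å⁻¹ (about 3.8 eV), because unmodified bonds prevent fusion.
2. Keep liberated hydrogen and stay near 3.7–4.0 eV, because uncapped edges tend to roll into cages or tubes.
3. Sweep 1.50–1.57 Å⁻¹ by 0.01, because each precursor's working range is narrow.
4. Require plentiful hexagons, near-planarity and roughly 0.3 bound hydrogens per guest carbon, because ring counts alone also reward cages.
5. Decrease β if bare carbon curls, and increase it if hydrogen-rich fragments linger, to restore the balance.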